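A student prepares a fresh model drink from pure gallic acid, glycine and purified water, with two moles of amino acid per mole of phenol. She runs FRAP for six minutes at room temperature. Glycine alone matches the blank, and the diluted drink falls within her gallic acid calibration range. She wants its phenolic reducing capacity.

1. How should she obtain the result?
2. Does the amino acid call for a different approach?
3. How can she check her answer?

1. She should use the ordinary calibration. She subtracts the reagent blank, calculates concentration as (corrected absorbance − intercept)/slope, and multiplies by the dilution factor. The result is reported in gallic acid equivalents, with the reading time and temperature.

2. It does not. Trouble arises when a phenol is accompanied by a small thiol, such as cysteine or glutathione. Such a compound can give little colour itself yet roughly double the FRAP response at twofold excess, and sometimes do far more. That would call for mercury(II) masking to isolate the phenol, or CUPRAC to obtain a total. Glycine, however, has no thiol group, and nothing else in this defined drink supplies one. There is nothing to mask, so toxic mercury would add risk without improving the answer.

3. Routine quality control is enough. She should run replicates, time samples and standards identically, and include an independently prepared gallic acid solution at the drink's nominal concentration. The two should agree within her normal precision, and she can then report the value as measured.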